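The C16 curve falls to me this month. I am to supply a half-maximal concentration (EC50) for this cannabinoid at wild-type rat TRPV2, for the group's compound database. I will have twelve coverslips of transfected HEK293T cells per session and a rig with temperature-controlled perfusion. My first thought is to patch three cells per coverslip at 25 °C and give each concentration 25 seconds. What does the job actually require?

C16 currents through rat TRPV2 in HEK293T cells become much larger after the cell has been heated, yet at 25 °C they are nowhere near level after minutes. That holds even at 100 µM, the solubility limit, so I cannot hurry things with more compound. My 25-second readings would catch only the start of each response.

What I need is an initial heating to prime the channels, followed by recording at 42 °C. Skipping the priming would leave me with merely twice the small unprimed current. Warmth probably speeds the response, though I need not know how to use the combination.

1. I will make calcium-free solutions, with 5 mM of the chelator EGTA in the bath and 10 mM in the pipette.
2. I will patch just one cell on each coverslip, since its neighbors may get heated too. That caps a session at twelve cells.
3. In whole-cell mode at −70 mV, with no agonist present, I will run a single ramp from 25 to about 60 °C at 5 °C/s.
4. I will then maintain 42 °C, hold at 0 mV, and sweep from −100 to +100 mV at 0.4 V/s each second.
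5. I will measure the baseline, because warmth itself can evoke current. Vehicle and untransfected controls will get identical heating.
6. I will give 10, 30, 60 and 100 µM C16, watching for a plateau before each switch.
7. After baseline subtraction, I will fit I/Imax = cⁿ/(cⁿ + EC50ⁿ) separately at −100 and +100 mV. Here c is concentration, Imax is the fitted maximum and n is the Hill coefficient.

If the curve is still steep at 100 µM, I will enter the value as unresolved. Otherwise, it goes into the database as an apparent EC50 for primed channels at 42 °C.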